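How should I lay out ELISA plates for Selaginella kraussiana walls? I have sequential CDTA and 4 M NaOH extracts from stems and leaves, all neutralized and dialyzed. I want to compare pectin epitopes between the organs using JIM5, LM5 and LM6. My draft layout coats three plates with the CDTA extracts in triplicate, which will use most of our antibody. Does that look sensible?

Give those wells to the NaOH extracts first. In spikemosses, CDTA releases little of the homogalacturonan, galactan or arabinan signal, and most appears in the alkali step. That division happens in the extraction tube, so it affects an ELISA just as it does a printed array. Your layout could end up comparing two small leftovers.

Include JIM5 on the alkali wells. People omit it because NaOH strips methyl esters, yet it can still recognize homogalacturonan extracted this way. Labs differ on how well it does, so add LM19, which binds the unesterified form.

The pattern is well supported in only one species, so begin with a small dilution series of both extracts from each organ. Subtract blanks, choose unsaturated readings representing equal starting wall mass, and calculate NaOH / (CDTA + NaOH) for each antibody. Leave an extract off the main plates only if its contribution is consistently negligible. Report the ratio as a share of signal, since it measures neither pectin mass nor esterification in the living plant.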